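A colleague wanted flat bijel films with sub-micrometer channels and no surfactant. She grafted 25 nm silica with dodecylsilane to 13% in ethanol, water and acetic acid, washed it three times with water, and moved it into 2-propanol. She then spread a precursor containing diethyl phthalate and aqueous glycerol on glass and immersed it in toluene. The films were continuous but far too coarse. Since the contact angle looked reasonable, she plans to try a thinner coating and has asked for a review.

Change the particle preparation before changing the coating. Three water washes after acetic acid grafting leave the dispersion near pH 3, and that last aqueous pH still affects the particle charge in 2-propanol. More ionized particles can give domains roughly ten times finer, even though an electrostatic barrier to adsorption would suggest the reverse. Her contact angle offers little reassurance, because it barely responds to pH.

After the third wash, she should redisperse the silica in water and add 0.1 M NaOH until the meter reads pH 7–8, aiming for 8 at her grafting level. She should add it slowly, since silica dissolves above pH 10. Next, she should centrifuge and redisperse twice in 2-propanol, finish at 30–40 wt% solids, and coat a near-critical precursor containing 16 wt% particles.

These settings come from fibers made with one type of silica, and the mechanism is unproven. She should therefore cast a small grid of pH against grafting level and take confocal images through the full thickness, because a fine surface can conceal a coarse interior.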